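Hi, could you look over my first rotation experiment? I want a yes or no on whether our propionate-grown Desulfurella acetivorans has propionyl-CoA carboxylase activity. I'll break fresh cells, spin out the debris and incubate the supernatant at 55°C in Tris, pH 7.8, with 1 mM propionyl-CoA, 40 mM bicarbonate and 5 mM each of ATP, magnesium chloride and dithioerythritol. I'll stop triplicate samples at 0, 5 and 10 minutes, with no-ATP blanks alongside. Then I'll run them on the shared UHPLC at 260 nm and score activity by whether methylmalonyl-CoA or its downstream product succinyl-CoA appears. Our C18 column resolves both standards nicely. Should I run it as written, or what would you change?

Scoring a carboxylase by its CoA ester product works well with purified enzyme at moderate temperature, because the product stays around to be measured. Your reaction conditions are reasonable: 55°C suits this organism, bicarbonate is plentiful, and ATP and magnesium should support turnover. Tris becomes more acidic on warming, but that is unlikely to abolish activity. The weak point is whether the products persist in a hot, crude extract.

Counting succinyl-CoA allows for the epimerase and mutase, but the pathway does not stop there. Succinyl-CoA hydrolyses readily in warm, mildly alkaline solution, and dithioerythritol can attack the thioester. This acetate-oxidizing organism also has an active citric acid cycle, so its extract should contain enzymes that consume succinyl-CoA. If removal is fast relative to carboxylation, both scored peaks could stay below detection while carbon passes into succinate, which is effectively invisible at 260 nm.

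Good separation of standards does not address this, and triplicates and no-ATP blanks would look equally empty whether the enzyme was absent or its products were destroyed. Propionyl-CoA loss would not settle it either, since hydrolysis and CoA transfer also consume the substrate. Your design could deliver a convincing yes, but not a trustworthy no.

Following the fixed carbon avoids that weakness, because label from bicarbonate remains acid-stable in methylmalonate and succinate after the CoA is lost. Other carboxylases could contribute background, so fixation must depend on propionyl-CoA as well as ATP.

Change the readout, because I consider a false negative a substantial, though unproven, risk. Run the same time course with carbon-14 bicarbonate under trained radioisotope supervision, acidify, drive off and trap unfixed carbon dioxide, and count the remaining label. Add a no-propionyl-CoA blank alongside your no-ATP blank, and score activity as fixation that rises with time above both.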